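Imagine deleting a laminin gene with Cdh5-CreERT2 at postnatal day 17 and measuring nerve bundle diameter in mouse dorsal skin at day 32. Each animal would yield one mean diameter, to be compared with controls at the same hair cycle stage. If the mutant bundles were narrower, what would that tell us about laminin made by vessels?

Each mutant diameter comes from skin in which Cre has acted in both endothelium and perineurium, the sheath around nerve bundles, since both express Cdh5. The difference from controls is therefore D = E + P + I, the endothelial effect plus the perineurial effect plus their interaction. Measuring D alone cannot give E, so attribute the narrowing to "Cdh5-expressing cells".

Next, test whether labeled non-endothelial cells express and lose this laminin gene. If they do not, P and I vanish, and you can credit vessels. If they do, measure E using an endothelial driver verified to spare them.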